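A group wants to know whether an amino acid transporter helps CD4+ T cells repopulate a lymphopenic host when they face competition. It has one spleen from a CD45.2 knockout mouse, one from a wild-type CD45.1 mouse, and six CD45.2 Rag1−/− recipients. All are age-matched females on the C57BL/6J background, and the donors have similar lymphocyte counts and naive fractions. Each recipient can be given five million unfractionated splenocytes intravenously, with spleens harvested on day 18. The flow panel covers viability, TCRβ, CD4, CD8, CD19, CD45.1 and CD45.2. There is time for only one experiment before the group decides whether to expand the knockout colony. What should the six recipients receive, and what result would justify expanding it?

The question is about competition, so the two genotypes need to share a host. Three recipients per genotype would measure repopulation without a rival, whereas a mixture gives six internal comparisons. That takes fifteen million cells from each donor, which one spleen should comfortably supply.

The knockout and the recipients are both CD45.2, which at first looks awkward. However, Rag1-deficient mice make no mature T cells, so live TCRβ-positive, CD4-positive, CD45.2-positive cells should be knockout cells. Host myeloid and innate lymphoid cells fall outside that gate.

Five million splenocytes contain roughly a million CD4 cells, of which only some will engraft. With far fewer, a handful of clones responding to gut antigens could swing the ratio by chance. With far more, the cells would divide little and a growth defect could stay hidden. This dose should allow both a broad repertoire and substantial division. Similarly, a harvest after a few days would mostly measure seeding, while one after two months could be shaped by inflammation. Day 18 allows a disadvantage to accumulate, and it should remain visible even if total numbers have begun to plateau.

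The donors' similar counts and naive fractions make sorting unnecessary, although the starting CD4 ratio may not be exactly one. Accompanying CD8 and B cells form an environment shared by both competitors. The limitation that remains is that six recipients replicate the transfer, with only one donor behind each genotype. A small skew could reflect that animal or the congenic background, so the spending decision needs a large effect.

I would give all six recipients 2.5 million splenocytes from each donor, drawn from one mixture, and stain an aliquot to measure the input CD4 ratio. I would expand the colony if the day 18 knockout to wild-type CD4 ratio, divided by that input ratio, has a geometric mean of about 0.5 or less, with at least five mice clearly shifted in that direction. I am confident this is the best use of the animals, though a positive result would remain provisional until the expanded colony supplies independent donors.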